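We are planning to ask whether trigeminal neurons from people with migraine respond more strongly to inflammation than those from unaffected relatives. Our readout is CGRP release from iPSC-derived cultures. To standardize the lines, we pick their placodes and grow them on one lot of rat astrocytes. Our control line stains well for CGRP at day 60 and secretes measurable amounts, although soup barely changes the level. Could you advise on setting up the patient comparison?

Your control secretes CGRP at rest yet ignores soup, which is characteristic of picked placodes on rat astrocytes. Astrocytes restore the peptide without restoring the inflammatory response. Patients and relatives could therefore look identical simply because neither culture can respond.

Retain each line's own flat cells, which surround the placodes and seem to support the fate you need. At roughly day 15, turn each complete dish into a single-cell suspension with Accutase. Standardize by seeding 200,000 total cells/cm² on Matrigel, with no enrichment. Give every line medium containing 2 µM forskolin, N2, vitamin A-free B27, 20 ng/mL BDNF and 0.2 mM ascorbic acid.

From day 55, first establish that a 24-hour soup exposure raises control release severalfold over forskolin-matched vehicle. Then compare soup-to-vehicle ratios between groups, treating donors as the independent units. Experience with this preparation is slight and confined to healthy lines. Co-stain every line for CGRP and a neuronal marker so that a difference in differentiation is not mistaken for a disease effect.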